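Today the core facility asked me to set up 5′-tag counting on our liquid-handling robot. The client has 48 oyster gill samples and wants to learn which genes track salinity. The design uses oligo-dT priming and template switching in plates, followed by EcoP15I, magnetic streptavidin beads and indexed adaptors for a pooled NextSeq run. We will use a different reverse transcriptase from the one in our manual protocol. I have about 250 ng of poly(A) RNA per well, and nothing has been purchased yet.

My most important decision comes before any programming: the oligo-dT primer gets 5′ biotin-TEG, just like the switching oligo. My instinct was to label only the end I want to keep. However, a primer with a free 5′ end can turn up in library byproducts, perhaps because the enzyme copies it and then switches onto the other oligo. That mechanism is unproven, but such molecules would carry both biotin and the handle, so extra robotic washes would not help.

The cost is that poly(A) ends will stick to the beads too. I can accept that because they lack the handle needed for exponential amplification.

Here is my run order.

1. I order the primer with biotin-TEG, an EcoP15I site and 20 bases of oligo-dT. The switching oligo gets biotin-TEG, an EcoP15I site and a handle absent from the primer.
2. I reverse-transcribe at least 100 ng per well with each oligo at about 1.2 µM, then hydrolyze the RNA.
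3. I run about three PCR cycles to obtain double-stranded cDNA, with both primers still modified.
4. The robot digests, captures and ligates adaptors bearing degenerate two-base 5′ overhangs.
5. I amplify between handle and adaptor for about twelve cycles, pool, and gel-purify at the combined adaptor length plus roughly 25 bases.
6. I read from the ligated side to avoid identical opening bases.
7. I stretch incomplete oyster gene models to their tag peaks, avoiding same-strand overlaps, and report 1,000,000 × gene tags ÷ all mapped tags, ignoring length.
8. I check selected fold changes by qRT-PCR and flag internal EcoP15I sites, which can shift nearby counts around threefold.

The primer benefit is poorly documented and my enzyme is different, so I'll first run spare RNA with and without the primer modification. Before committing the plate, I'll compare the percentage of raw reads containing primer sequence on either strand.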